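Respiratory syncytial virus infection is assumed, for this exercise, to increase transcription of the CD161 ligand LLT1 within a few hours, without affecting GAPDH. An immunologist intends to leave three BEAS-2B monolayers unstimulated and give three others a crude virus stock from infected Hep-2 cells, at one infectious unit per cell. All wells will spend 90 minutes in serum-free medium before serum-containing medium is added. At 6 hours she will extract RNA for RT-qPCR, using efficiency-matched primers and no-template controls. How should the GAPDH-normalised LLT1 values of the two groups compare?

At one infectious unit per cell, Poisson statistics predict that roughly 60% of the cells will be infected, provided that the titre holds for BEAS-2B. That is enough for a response to register in RNA from the whole monolayer. Since transcription is assumed to rise within a few hours, extra LLT1 message should have accumulated by 6 hours, and no second round of infection is needed.

A crude stock also contains cytokines and debris from the Hep-2 culture, which the unstimulated wells do not receive. Could these alter the comparison? If they induced LLT1, they would add to the rise that infection is already assumed to cause. To erase the difference, they would have to suppress LLT1 strongly or raise GAPDH to match, and nothing here suggests either. Their contribution would matter for assigning an exact share of the increase to the virus, but it leaves the predicted direction intact.

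Both groups undergo the same serum withdrawal and restoration, so any effect of those steps is shared. GAPDH is unaffected by infection, and matched primer efficiencies allow a straightforward ΔΔCt calculation. At equal RNA input, the virus-treated wells should show similar GAPDH Ct values and earlier LLT1 Ct values, giving a smaller ΔCt.

The GAPDH-normalised LLT1 values should therefore be higher in the three virus-treated monolayers than in the three unstimulated ones, although the information given does not fix the fold increase.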